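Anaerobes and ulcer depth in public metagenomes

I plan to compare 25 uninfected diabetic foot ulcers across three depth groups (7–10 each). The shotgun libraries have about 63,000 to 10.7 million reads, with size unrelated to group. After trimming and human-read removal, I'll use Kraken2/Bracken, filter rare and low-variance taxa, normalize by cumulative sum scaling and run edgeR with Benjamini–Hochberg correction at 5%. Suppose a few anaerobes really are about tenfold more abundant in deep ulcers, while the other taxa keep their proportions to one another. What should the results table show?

My first thought is that library sizes spanning about 170-fold could let the normalization decide the result. Shallow libraries miss rare taxa, which shifts the quantile used by cumulative sum scaling. To manufacture a group difference, though, that error would have to track ulcer depth, and library size does not. I expect mostly added noise. The biology also suits the method, because a few taxa rise while the rest keep their mutual proportions. Scaling on the lower part of the count distribution should largely avoid the apparent depletion of other taxa that simple percentages would produce. I would pass the scaling factors to edgeR as offsets with the counts, so that it retains the information about sampling depth.

Next I consider what the cleanup steps remove or add. Trimming and human-read removal could leave the smallest libraries quite thin, but even 5,000 bacterial reads give about 50 for a taxon at 1%, so only scarce anaerobes are seriously threatened. A tenfold difference raises variance, which helps a taxon survive the variance filter, and the rarity filter should spare those regularly present in deep ulcers. Kraken2 and Bracken may assign some reads to close relatives, adding a few neighbouring species without changing the genus-level reading.

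Then I ask whether patient variation could swamp the effect. Tenfold is 2.3 natural-log units. With eight ulcers per group and a within-group standard deviation of roughly 1 to 1.5, the standard error is about 0.5 to 0.75. That is usually detectable, although a very patchy taxon could miss the corrected threshold.

I therefore expect those anaerobes at the top of the table, enriched in deep ulcers with log2 fold changes scattered around 3.3, and the consistently detected ones passing the 5% false discovery threshold. Other taxa should centre near zero and be nonsignificant, apart from an occasional stray hit.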